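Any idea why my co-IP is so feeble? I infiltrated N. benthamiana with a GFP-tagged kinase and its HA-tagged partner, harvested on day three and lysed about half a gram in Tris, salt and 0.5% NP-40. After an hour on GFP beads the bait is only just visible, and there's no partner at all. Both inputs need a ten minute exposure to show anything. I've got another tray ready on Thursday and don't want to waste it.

Low expression is my best bet. With both inputs that faint, you could miss a real interaction, so fix the input before changing the IP.

On Thursday, include a p19 silencing suppressor if you aren't already. Use fresh cultures at a final OD600 of about 0.4 per construct and 0.2 for p19, rested for two to three hours in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Choose young, expanded leaves on four to five week old plants. Include free GFP plus the partner, which checks infiltration and serves as your negative control. Freeze tissue on days two and three, as expression may peak early, particularly if the kinase triggers cell death.

Poor extraction or degradation is next. Before committing the harvest, blot leaf discs ground straight into SDS buffer beside your cleared lysate and its pellet. Do this before Thursday if you have leftover tissue. Weak signal everywhere means poor expression, a strong pellet means poor solubilisation, and signal only in the direct extract suggests proteolysis.

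For the IP, grind 2 g in liquid nitrogen and add 4 ml of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 0.5% NP-40, 2 mM DTT, 2% PVPP and protease inhibitors. Add phosphatase inhibitors in case binding needs phosphorylation, and use 1% NP-40 if the kinase is membrane bound. Incubate the cleared lysate with 20 µl of beads for two hours at 4°C, wash three times briefly and elute in hot SDS buffer. Save the unbound fraction to check capture.

If the proteins stay scarce, infiltrate 50 µM MG132 about six hours before harvest. If you get strong bait and inputs but still no partner, the contact may be transient. A kinase-dead version can hold substrates longer and avoid cell death, while split luciferase avoids extraction altogether.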